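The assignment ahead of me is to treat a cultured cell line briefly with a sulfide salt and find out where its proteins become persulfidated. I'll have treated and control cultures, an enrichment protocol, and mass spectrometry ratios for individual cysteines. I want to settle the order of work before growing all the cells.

First I have to learn whether the salt induces anything here. Half an hour at 200 μM leaves nearly every HEK293 site without a measurable gain, though polysulfide raises almost all that are quantified. Yet several other cell types show higher total persulfidation after 1 to 24 hours of sulfide. That disagreement between labs is unexplained, so I can't predict my line.

I'll start small, testing salt against vehicle with my own protocol, plus Na₂S₄ to show that I can detect an increase. The big culture waits until sulfide gives one.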